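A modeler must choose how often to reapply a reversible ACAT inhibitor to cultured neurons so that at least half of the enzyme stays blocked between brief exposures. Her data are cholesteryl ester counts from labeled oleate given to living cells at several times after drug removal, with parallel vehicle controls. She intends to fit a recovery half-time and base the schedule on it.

Write the rate as v = E × f(C), where E is active enzyme and C is nearby cholesterol. Relative to vehicle, v/v₀ = (E/E₀) × f(C)/f(C₀). Inhibition quickly raises C, so the last factor exceeds one, permitting overshoot and making her dosing interval needlessly short.

Saturating both samples with cholesterol makes that factor one. She should therefore dilute CHAPS lysates from each time into taurocholate–phosphatidylcholine micelles carrying 1.8 mM cholesterol and measure labeled oleoyl-CoA incorporation per milligram. Provided pre-washout samples retain their inhibition, as with K-604, v/v₀ now estimates E/E₀. She should redose before it reaches 0.5.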